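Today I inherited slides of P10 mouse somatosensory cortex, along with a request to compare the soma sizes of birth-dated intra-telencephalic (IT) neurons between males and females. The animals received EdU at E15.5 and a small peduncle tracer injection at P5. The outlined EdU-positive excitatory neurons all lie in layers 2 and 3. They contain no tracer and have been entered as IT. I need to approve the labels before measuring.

Would I trust an IT call made by exclusion? It fails in deep layers, where small peduncle injections label mainly E13.5-born neurons and miss the non-callosal E12.5 cohort. There I would saturate the corpus callosum before pruning to identify IT cells positively.

These neurons, however, were born at E15.5 and occupy layers 2 and 3, where excitatory neurons are essentially all IT. The early deep cohort cannot enter this sample, so further tracing is unnecessary. I will keep the labels, measure the somata and compare animal averages between the sexes.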